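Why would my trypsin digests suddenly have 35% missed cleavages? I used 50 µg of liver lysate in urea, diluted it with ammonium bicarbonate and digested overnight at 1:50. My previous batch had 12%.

My best bet is too much residual urea, which inhibits trypsin. Check these in order:

- Recalculate the dilution. Aim for 1 M urea or less, which means eightfold from 8 M.
- The trypsin may have deteriorated through age or repeated thawing, so open a new vial.
- The pH may be off. Make fresh 50 mM bicarbonate and confirm that the digest is near pH 8.
- You may have underestimated the protein, so repeat the assay with matched standards.

Digesting BSA without urea using old and new trypsin will separate an enzyme problem from a sample problem. To rescue leftover digest, correct the urea and pH, then add fresh trypsin at 1:50 for four hours at 37 °C. If it recurs, predigest with Lys-C at 1:100 for three hours in 4 M urea.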